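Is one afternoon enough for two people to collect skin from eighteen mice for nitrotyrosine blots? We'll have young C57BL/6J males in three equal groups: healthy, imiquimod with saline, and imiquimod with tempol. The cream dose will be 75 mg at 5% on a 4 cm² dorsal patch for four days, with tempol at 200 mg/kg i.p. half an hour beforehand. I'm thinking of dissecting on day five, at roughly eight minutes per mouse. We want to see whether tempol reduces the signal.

Collect each injected mouse's skin about 30 minutes after a dose, and arrange the session around that. Tempol has lowered the 3-nitrotyrosine signal by then. After 24 hours the signal looks like that of diseased controls again, even though the daily injections curb macrophage influx and discomfort behaviors. Your day-five plan could make a working treatment look inactive.

An afternoon is plenty if you dose in the afternoons and collect on day four. Have one person inject while the other dissects. With injections at 13:00, 13:10 and 13:20, for instance, the collections fall at 13:30, 13:40 and 13:50. Alternate saline and tempol animals, and use the same order and spacing for the previous day's cream so that its timing matches too. Spread the healthy mice through the session, and drop every sample straight into liquid nitrogen.

Put all three groups on each membrane and divide whole-lane signal by GAPDH. Read the disease effect from healthy versus saline, and the drug effect from saline versus tempol at 30 minutes.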